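A protein fragment purified in urea can still grip its partner through a strong anchoring motif while its second, weaker motif barely engages. Although the fragment seems to have no fold to lose, local structure possibly lines up the two motifs and fails to return when the urea is removed.

More generally, a binding element can be chemically complete and still perform badly without whatever positioned it.

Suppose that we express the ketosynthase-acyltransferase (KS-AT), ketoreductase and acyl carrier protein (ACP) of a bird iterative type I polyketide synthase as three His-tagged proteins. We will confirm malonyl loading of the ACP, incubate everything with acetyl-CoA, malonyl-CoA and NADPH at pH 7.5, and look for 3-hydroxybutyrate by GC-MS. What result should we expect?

This preparation also removes a means of positioning, so a real interaction may become too weak to see. The cases share a pattern, and the explanation is unproven in both.

| Role | Fragment | Synthase |
|---|---|---|
| Support lost | Possibly local structure | Covalent tether |
| Reassuring sign | Anchor binds | ACP loads |
| Contact at risk | Weak motif with partner | ACP with KS |

There may be no detectable product even though the KS is active, and changing linker lengths or incubation conditions may not help.

The fragment is best kept native, but here a foreign part can rescue the assay, a result known from one bird enzyme. Include naturally free-standing *E. coli* holo-ACP in the first experiment. Test each carrier at 100 µM holo-protein, with 5 µM of each enzyme, for three hours at room temperature. Verify loading of both carriers and priming of the KS. Product with only the bacterial carrier implicates the excised ACP. If neither works, suspect the KS fragment too, and try the intact synthase.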